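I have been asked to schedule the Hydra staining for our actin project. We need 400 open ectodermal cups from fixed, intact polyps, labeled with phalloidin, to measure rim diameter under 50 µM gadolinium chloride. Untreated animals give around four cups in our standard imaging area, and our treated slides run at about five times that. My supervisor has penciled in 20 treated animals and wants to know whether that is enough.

Before accepting the fivefold gain, I should check that it belongs to the stage we are collecting. Gadolinium misleads people when they use cup counts to predict dextran-filled vesicles. Cups can pile up by lingering or failing to close, so more cups need not mean more engulfment. For a vesicle collection, I would budget from the control yield.

Here we are measuring the open cups themselves. The gain was counted with the same stain, at the same dose, in the same fixed, intact preparation that I will use. A cup gives me a rim to measure whether or not it would have closed later. The enrichment therefore applies directly, and a dextran pilot would not affect this decision.

Four cups times five gives about 20 per treated animal, and 400 divided by 20 gives 20 animals. I will confirm that number and add a few spares for mounting losses. I will spread them over three independent preparations, keep the imaging area fixed, and record which animal each cup came from. The staining can go ahead.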